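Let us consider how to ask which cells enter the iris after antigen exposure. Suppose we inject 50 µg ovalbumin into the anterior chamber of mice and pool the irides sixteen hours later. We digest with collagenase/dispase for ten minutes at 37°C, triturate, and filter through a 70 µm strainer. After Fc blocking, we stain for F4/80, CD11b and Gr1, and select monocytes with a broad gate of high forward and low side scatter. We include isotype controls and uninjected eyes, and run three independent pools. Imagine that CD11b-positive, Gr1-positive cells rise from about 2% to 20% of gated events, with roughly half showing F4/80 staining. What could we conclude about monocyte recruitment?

Let's start with what can land in our gate. Gr1 recognises both Ly6C, which is abundant on inflammatory monocytes, and Ly6G on neutrophils, and both cell types carry CD11b. Mouse neutrophils have only moderately higher side scatter than monocytes, so a broad gate can admit many of them. Sixteen hours after a needle enters the eye, we should expect them to be present. Isotype controls won't help, because their staining is specific.

How much could that matter? We have F4/80 to guide us. Neutrophils are essentially negative, so they cannot readily explain the positive half, which is about 10% of gated events. Even if all of the original 2% were monocytes, that is roughly a fivefold rise in share. Resident macrophages are mostly Gr1-negative, and low side scatter disfavours eosinophils, so incoming monocytes are the best reading of those cells. The negative half could contain monocytes with little F4/80, but it could easily be mostly neutrophils, which would inflate our monocyte figure about twofold.

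Next we ask what drew the cells in. Our comparison eyes were never injected, and puncture alone can recruit both cell types. In naive mice at sixteen hours, that injury could account for much or all of the influx.

So we can conclude that the injection brings Gr1-positive myeloid cells into the iris, very probably including inflammatory monocytes. We cannot call the whole 20% monocytes, claim a tenfold monocyte increase or credit the antigen. We should replace Gr1 with separate Ly6G and Ly6C stains, use beads to count CD11b-positive, Ly6C-high, Ly6G-negative cells per iris, and compare with PBS-injected eyes.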